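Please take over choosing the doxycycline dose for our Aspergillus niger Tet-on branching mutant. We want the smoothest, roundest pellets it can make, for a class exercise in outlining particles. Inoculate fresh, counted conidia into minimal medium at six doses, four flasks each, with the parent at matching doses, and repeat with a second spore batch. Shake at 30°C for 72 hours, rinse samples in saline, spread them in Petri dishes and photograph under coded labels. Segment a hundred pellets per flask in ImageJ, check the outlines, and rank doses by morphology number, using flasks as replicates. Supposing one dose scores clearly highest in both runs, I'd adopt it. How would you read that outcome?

The reading depends on whether morphology number rewards the shape you want. It combines projected area, solidity, longest diameter and aspect ratio into a dimensionless score that approaches one for a smooth circle. Elongation and ragged edges both lower it. It would be an indirect measure of branching or productivity, but it closely matches your aim of round pellets with clean outlines.

Imaging could still flatter a dose. Very small pellets can look smooth at low resolution, and thresholding can trim away a faint hyphal fringe, while touching pellets can merge and score badly. Spreading the samples and checking the outlines should catch errors large enough to produce a clear winner. Rinsing may remove loose mycelium or flatten fringes, and a photograph shows only two dimensions, but every dose gets the same handling, and outlines of prepared pellets are what the class needs.

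Pellet shape also responds to spore density, aggregation and shaking. Counted fresh conidia, separate flasks and agreement between two spore batches make an accident of inoculation unlikely. Doxycycline could lose activity over 72 hours or affect growth independently of the switch. The matched parent cultures should reveal the latter, and neither would invalidate a dose chosen for the pellets it actually produces. A winner in the middle of the range would also be unsurprising, because shape need not improve steadily with expression.

I would read a clear winner in both runs as the dose giving the smoothest, roundest pellets among the six tested under these culture conditions. I am quite confident that the remaining risks are small for your purpose, so go ahead and adopt it as planned.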